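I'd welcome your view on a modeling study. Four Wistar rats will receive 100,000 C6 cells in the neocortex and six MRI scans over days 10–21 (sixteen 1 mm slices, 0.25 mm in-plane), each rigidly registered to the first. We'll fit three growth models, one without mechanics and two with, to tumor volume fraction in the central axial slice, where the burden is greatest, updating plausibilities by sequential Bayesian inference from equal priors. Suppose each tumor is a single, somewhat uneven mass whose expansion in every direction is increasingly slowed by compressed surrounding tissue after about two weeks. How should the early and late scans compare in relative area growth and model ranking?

I start with a small tumor that has displaced little tissue. Mechanical feedback is weak then, so all three models can describe its expansion. As compression builds, the coupled models can slow the front, whereas plain reaction–diffusion tends to keep it advancing steadily.

Could one slice of an uneven mass mislead me? It would have to stall while growth continued above or below it, or drift well away from the tumor's center. Here there is one mass, slowed in every direction and sampled at its greatest burden in registered images. Unevenness should alter the exact areas, but is unlikely to reverse the trend.

I also wonder whether falling relative growth proves too little, since even constant radial speed gives smaller percentage gains as a tumor enlarges. However, the models are fitted to the whole volume fraction field, and the uncoupled one already includes that geometric effect. The additional slowing of the front is what separates them.

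I therefore expect the largest relative area gains per day in the early scans, with similar plausibilities or a lead for the simpler model. After about day 14, relative growth should fall and plausibility should shift toward the mechanically coupled models. Which of those two leads may vary between rats.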